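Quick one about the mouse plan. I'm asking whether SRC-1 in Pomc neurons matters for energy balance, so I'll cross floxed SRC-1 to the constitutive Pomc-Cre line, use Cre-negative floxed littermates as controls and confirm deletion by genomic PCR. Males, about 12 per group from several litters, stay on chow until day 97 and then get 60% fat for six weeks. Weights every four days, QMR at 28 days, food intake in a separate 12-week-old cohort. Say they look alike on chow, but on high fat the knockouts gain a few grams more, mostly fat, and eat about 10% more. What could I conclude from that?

The deletion begins wherever Pomc-Cre has ever been active. That includes mature Pomc neurons, pituitary cells and embryonic precursors that later adopt other identities, including roughly a quarter of Npy/Agrp neurons. Genomic PCR confirms recombination but loses that cellular information.

For the Npy/Agrp subset to explain the result, losing SRC-1 in a minority of those neurons would have to drive overeating while losing it in most Pomc neurons did little. That is possible, but less likely than weakened satiety signalling in the main targeted population. Pituitary deletion could act through corticosterone, although a substantial hormonal disturbance would probably also show on chow.

The extra food can then be burned, excreted or stored. At roughly 12 kcal daily, 10% more supplies about 50 kcal over six weeks, enough for a few grams of fat even after some is spent. QMR identifies the gain as mainly fat at day 28, excluding growth or water as the main explanation. Crumbled diet could count as eaten, but spillage would not produce the matching adiposity. This accounting assumes that the separate intake cohort also received high-fat food, and it leaves room for an additional change in expenditure.

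The result would support the conclusion that SRC-1 in Pomc-lineage cells restrains high-fat intake and fat gain in males, while being largely dispensable for weight on chow. Pomc neurons are the likeliest site, and increased eating is a plausible main cause. Inducible adult deletion would be needed only for the narrower claim that mature Pomc neurons require SRC-1.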